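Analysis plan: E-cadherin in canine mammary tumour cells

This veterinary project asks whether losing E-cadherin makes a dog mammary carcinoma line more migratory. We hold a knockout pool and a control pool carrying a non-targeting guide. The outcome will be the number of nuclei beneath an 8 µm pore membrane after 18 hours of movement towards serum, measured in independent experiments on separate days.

The primary estimate will be the knockout-to-control count ratio within each experiment, using inserts on which cells have had time to join up. Conventional loading directly over attractant would push this ratio towards one, because newly dissociated controls also lack junctions.

Washed cells will be seeded at 120,000 per cm² and held on the membrane for 12 hours, with both chambers free of serum, insulin and IGF1. The migration period will begin when the intact inserts enter wells containing 10% serum. An extra insert per genotype, fixed at that moment, will measure prior crossing.

A ratio near one will count as a negative finding only if controls were viable and displayed E-cadherin at their shared borders at transfer. The need for settling was established for a different protein in melanoma, so a pilot will check that these canine cells form junctions during starvation and will set the final density and duration.

A secondary analysis will compare both genotypes at high and low density, with and without settling, at equal total starvation. If contacts provide the restraint, sparse or unsettled controls should move towards knockout values.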